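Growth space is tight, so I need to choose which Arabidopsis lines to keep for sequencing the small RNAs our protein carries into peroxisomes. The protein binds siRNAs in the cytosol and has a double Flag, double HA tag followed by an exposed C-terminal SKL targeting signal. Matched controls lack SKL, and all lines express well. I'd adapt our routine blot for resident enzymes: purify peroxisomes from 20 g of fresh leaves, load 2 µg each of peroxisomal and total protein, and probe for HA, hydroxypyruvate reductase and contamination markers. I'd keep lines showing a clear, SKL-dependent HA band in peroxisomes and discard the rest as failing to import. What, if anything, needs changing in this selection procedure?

Your controls without SKL and your contamination markers deal with cytosolic carryover, and hydroxypyruvate reductase shows whether you recovered peroxisomes with their matrix contents. The acidic Flag sequences could weaken a nearby targeting signal, but SKL is strong and exposed, and any real import failure is something you want the screen to catch. SKL could also hold some protein at the surface through its receptor, but keeping such a line is a recoverable mistake. Discarding a good line is not, so the meaning of a blank lane matters most.

The 2 µg load was chosen for abundant resident enzymes. Suppose your protein makes up 0.01% of leaf protein and peroxisomes about 1%. Complete import would put around 20 ng in the lane, which is easily seen. If only 1% of the protein resides in peroxisomes, you would have about 0.2 ng, which could be marginal, and impurities would dilute it further. Those figures are illustrative, but they show that good overall expression doesn't guarantee a band. A small imported pool might still carry enough RNA for sequencing, which includes amplification.

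The tag adds another uncertainty. It is a flexible, exposed tail, and the peroxisomal matrix contains proteases. Once import is complete, clipping that tail would erase the HA signal without necessarily releasing the bound RNA. Flag sits in the same tail, so it would not be an independent check. The protein could also be turned over after delivering its cargo. Neither is established for your construct, but strong expression could reflect the cytosolic pool, and a stable resident enzyme says nothing about your protein's survival inside.

A clear SKL-dependent band is therefore a reasonable ground for keeping a line, but its absence at this load doesn't show failed import. Loading more would help with scarcity, though not with tag loss, whereas measuring the cargo addresses both.

I would keep the blot and change the discard rule. Reserve most of each peroxisome preparation for RNA, and before dropping an HA-negative line, test it by stem-loop RT-qPCR for an abundant siRNA that your protein binds, alongside its matched control without SKL. Keep lines showing SKL-dependent enrichment of either HA or that siRNA, and discard only those showing neither.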